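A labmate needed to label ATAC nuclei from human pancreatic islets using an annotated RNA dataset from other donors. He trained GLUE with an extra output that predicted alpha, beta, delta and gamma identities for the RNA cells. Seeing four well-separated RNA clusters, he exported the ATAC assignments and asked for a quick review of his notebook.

These datasets come from separate cells measured by different assays, so labels cross over only where the embedding aligns them. Tidy RNA clusters do not demonstrate that alignment. An added RNA classifier rarely improves transfer and tends to make GLUE worse, even on shared types. He should retrain without it, then label each nucleus from its 30 nearest RNA neighbors. The extra output should return only if it raises mean per-type recall on independently annotated ATAC nuclei from held-out donors by more than the variation between seeds.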